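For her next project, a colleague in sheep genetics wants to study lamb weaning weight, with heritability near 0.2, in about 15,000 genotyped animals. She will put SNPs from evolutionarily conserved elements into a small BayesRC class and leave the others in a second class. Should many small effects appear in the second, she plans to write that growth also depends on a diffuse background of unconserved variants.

A large SNP class can receive fitted effects without containing any causal variants. This is known from simulated cattle traits, where BayesRC can assign it hundreds to thousands, mostly tiny. The amount in sheep is not established, but her proposed evidence for a diffuse background is just what such leakage looks like. Dismissing those effects would be equally premature, since a true background could look the same.

My recommendation is to make the lambs' own genotypes supply the comparison. She should create several phenotypes caused only by conserved SNPs, trying both fewer, larger effects and more numerous, smaller ones, with noise added to give a heritability of 0.2. All 15,000 animals should go through the unchanged analysis. Further rounds should shift, for example, 10%, 25% and 50% of the causal variants into unconserved sequence, and the paper should list every version that resembles her real counts.

If the conserved-only phenotypes yield far fewer outside effects than weaning weight does, she can propose the background as a possibility. If they yield similar numbers, she should remove the claim and describe the question as unsettled.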